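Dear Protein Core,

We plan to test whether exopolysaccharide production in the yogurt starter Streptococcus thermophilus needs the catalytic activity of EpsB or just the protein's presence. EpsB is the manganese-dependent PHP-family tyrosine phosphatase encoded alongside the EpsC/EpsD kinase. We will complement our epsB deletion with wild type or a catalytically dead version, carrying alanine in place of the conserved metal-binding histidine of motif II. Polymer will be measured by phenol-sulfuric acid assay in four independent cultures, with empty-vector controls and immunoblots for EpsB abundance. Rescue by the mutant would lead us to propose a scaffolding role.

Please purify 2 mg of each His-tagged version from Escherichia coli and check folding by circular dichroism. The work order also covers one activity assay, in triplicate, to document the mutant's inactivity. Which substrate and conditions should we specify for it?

Your scaffolding argument depends on the mutant being unable to dephosphorylate its target in the cell, so I need an assay that would expose any activity it retains. Replacing one histidine removes one ligand from a site that holds several metal ions. I expect that to weaken the enzyme considerably, but a weak phosphatase expressed from a plasmid might still restore polymer production.

The convenient substrate is p-nitrophenyl phosphate, and wild type should hydrolyze it when given manganese. However, this small molecule makes few contacts with the enzyme. Phosphorylated EpsD offers a cluster of phosphotyrosines and a protein surface that may help hold them at a damaged active site. The mutant could therefore look dead in the color assay while still processing EpsD at a useful rate. A phosphotyrosine peptide comes closer, but also lacks those wider contacts.

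Would your other controls catch this? The immunoblots address abundance, and the empty vector excludes rescue by the plasmid itself. Circular dichroism will reveal gross misfolding, but an inactive protein and a partly active one can give identical spectra. Nothing else in the plan separates scaffolding from residual catalysis, so I think the natural substrate is worth the extra preparation.

Conditions could mislead in the same direction. A protein missing a metal ligand may lose manganese during purification and regain it in the cytoplasm, so I want ample metal present. A short incubation could also miss turnover that matters over hours of growth. I cannot predict whether this mutant retains such activity, but I am fairly confident that a negative result on EpsD is the one your claim needs.

Please specify tyrosine-phosphorylated EpsD, prepared by coexpression with EpsC in E. coli and purified free of ATP. Use about 2 µM substrate in 50 mM HEPES at pH 7.5, with 100 mM sodium chloride and 1 mM manganese chloride, at your culture temperature. We would follow triplicate reactions for two hours by antiphosphotyrosine immunoblot, normalized to total EpsD and compared with substrate incubated alone. Test the mutant at 2 µM against wild type diluted from that level down to a thousandth, so that you can report an upper limit on its remaining activity.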